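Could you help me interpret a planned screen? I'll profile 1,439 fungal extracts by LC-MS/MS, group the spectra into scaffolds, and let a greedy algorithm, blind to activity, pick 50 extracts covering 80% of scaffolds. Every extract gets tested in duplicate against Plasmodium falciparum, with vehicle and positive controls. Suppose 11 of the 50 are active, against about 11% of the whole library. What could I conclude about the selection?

Let's start with what we would see if the selection did nothing for activity. Fifty random extracts from a library with 11% actives would give about 5.5 hits, with a standard deviation of about 2.2. Small subsets do fluctuate, but 11 or more would turn up only about 2% of the time. Since the algorithm never sees activity and we test one specified subset, luck is an unlikely explanation. It does leave the size of the benefit imprecise, as 11 of 50 has a 95% interval of roughly 13% to 35%.

Next we ask what the assay responds to. It reports reduced parasite growth, which could come from a selective antimalarial, a general cytotoxin or something that damages red cells. Vehicle and positive controls won't separate these. However, we apply the same definition of a hit to the subset and the library, so the enrichment in activity stands. We would need counter-screens before calling those hits useful leads.

We should also remember that a greedy algorithm favours extracts containing many scaffolds, and such extracts have more chances to contain something active. That could account for much of the gain, but it is a legitimate way for the method to work. It matters only if we credit the avoidance of chemical overlap specifically, which we can check without new assays by comparing against the 50 extracts with the most scaffolds.

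So we can conclude that the selection enriched for antiplasmodial activity about twofold in this library, 22% against 11%, beyond what random picking would readily give (one-sided p of about 0.02). We can show this by placing our 11 hits on the distribution from many random draws of 50. We should describe it as a better yield per extract screened, since it recovers 11 of roughly 158 active extracts using 3.5% of the library.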